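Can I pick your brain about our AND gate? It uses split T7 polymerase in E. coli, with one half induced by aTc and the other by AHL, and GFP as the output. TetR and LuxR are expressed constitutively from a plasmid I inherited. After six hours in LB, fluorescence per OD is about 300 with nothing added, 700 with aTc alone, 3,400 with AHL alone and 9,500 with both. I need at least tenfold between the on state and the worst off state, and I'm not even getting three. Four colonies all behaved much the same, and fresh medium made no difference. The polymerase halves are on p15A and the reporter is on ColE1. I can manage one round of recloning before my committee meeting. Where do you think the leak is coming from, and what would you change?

Your main leak is almost certainly the aTc-controlled half, since AHL alone gives 36% of full output.

- Too little TetR is my first bet. Sequence the inherited plasmid, check its origin is compatible with p15A and ColE1, and test it against Ptet-GFP, with and without AHL. Poor repression calls for stronger tetR expression.
- If tetR runs from J23101, J23102 or J23104, LuxR plus AHL may repress that promoter and lower TetR. Suspect this if AHL raises Ptet-GFP in that test.
- If repression is tight in both conditions, basal expression already supplies enough fragment. Weaken that half's RBS.
- The reporter may saturate, compressing your ratio. If reading at three hours or lowering AHL helps, you may not need to clone.

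For your one round, build stronger tetR on a promoter outside those three, such as J23100. Pair it with the aTc half's original RBS and ones roughly three, ten and thirty times weaker, then screen all four states. At your current on level, both single inputs must stay below 950, which aTc alone already does.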